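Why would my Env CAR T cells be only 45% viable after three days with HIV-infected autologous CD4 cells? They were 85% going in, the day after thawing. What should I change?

My best bet is that HIV is spreading into your CAR T cells, with post-thaw stress adding to the losses. CD4 CAR T cells are susceptible while contacting infected targets, and a CD4-based CAR can make CD8 cells susceptible too. First, though, check that the 45% refers to the effectors, because a whole-well count includes the targets they killed. Label targets with CellTrace before mixing to separate them.

Next time, run CAR T cells alone, with uninfected targets, and with infected targets with or without antiretrovirals. Raltegravir at 1 µM blocks new infection while leaving Env expression on already infected cells. On days one and three, stain for viability, CAR, CD8 and intracellular p24, with counting beads. Gate CD4 cells as CD3-positive and CD8-negative, since HIV downregulates CD4.

If effectors become p24-positive and the drug rescues them, keep it in. For assays needing viral spread, use CD8 effectors with an scFv CAR, or knock out CCR5 for R5 virus.

If they also die alone, allow 48 to 72 hours of recovery and include 50 IU/mL IL-2. Death only with infected targets despite raltegravir suggests activation-induced death or Env-mediated fusion. Rescue by enfuvirtide points to fusion. Otherwise, reduce antigen load with an effector-to-target ratio of around 5:1 and read killing at 24 hours.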